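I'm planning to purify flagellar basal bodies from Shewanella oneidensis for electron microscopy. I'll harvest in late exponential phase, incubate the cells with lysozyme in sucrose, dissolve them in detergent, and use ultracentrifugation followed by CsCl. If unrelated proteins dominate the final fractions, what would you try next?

Your enzyme has to cross a barrier to find its substrate, and reagents in that position often leave work undone. In tadpole tails, RNA staining is strong in the freshly cut notochord, a poorly permeable rod, but weak once the wound seals, because the reagents struggle to enter.

Your seal is the outer membrane. In Bacteroidetes, digesting intact cells apparently leaves peptidoglycan scraps that hold OmpA-like proteins together, and these clumps swamp the target. For Shewanella that is only a suspicion, but it could make a good basal-body yield look poor.

Check by mass spectrometry whether the contaminants share a peptidoglycan-binding domain, and split your next harvest. Process half as planned. Lyse the rest in detergent first, clarify, and collect the high-speed pellet. Resuspend it in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, give it 15 minutes at 37 °C, and pellet again before CsCl. If wall fragments are responsible, the contaminants should move into that last supernatant while the basal bodies sediment.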